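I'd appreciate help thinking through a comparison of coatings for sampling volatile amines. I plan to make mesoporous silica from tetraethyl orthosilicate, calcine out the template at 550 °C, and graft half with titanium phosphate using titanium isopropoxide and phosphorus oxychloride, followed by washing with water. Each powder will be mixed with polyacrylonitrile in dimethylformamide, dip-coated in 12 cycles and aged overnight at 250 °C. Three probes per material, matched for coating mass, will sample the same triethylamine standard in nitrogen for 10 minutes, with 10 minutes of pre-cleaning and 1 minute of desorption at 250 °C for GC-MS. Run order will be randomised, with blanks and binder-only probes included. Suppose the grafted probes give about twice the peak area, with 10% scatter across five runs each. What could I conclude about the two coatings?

Heat is the first thing to consider, since the probes return to 250 °C repeatedly. The silica has already survived 550 °C, and titanium phosphate is inorganic, with the water wash hydrolysing residual chloride and isopropoxide groups. Some hydroxyl condensation is possible, but it should largely finish during overnight ageing. Polyacrylonitrile does cyclise at this temperature, but that too happens mostly during ageing, and your binder-only probes measure its uptake and bleed. Damage large enough to matter would appear as drifting areas or dirty blanks, and 10% scatter leaves little room for it.

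The preparation could also alter the surfaces in unintended ways. Phosphorus oxychloride leaves hydrochloric and phosphoric acids, either of which could trap amine. Washing and overnight heating should remove the former, while any retained phosphate is effectively part of your coating. Dimethylformamide can yield dimethylamine that occupies acid sites, but ageing should drive off most of both, and neither would be mistaken for triethylamine by GC-MS. Grafting and binder may also block some pores. These effects could change the size of the advantage, but are unlikely to create a false doubling.

Finally, strong acid sites might retain some triethylamine through the one-minute desorption, or break a little down. Elimination generally needs higher temperatures, and either loss would mainly penalise the grafted probes, making your result conservative. An immediate second desorption would reveal any slow release.

You could conclude that the grafted coating delivers about twice as much triethylamine per unit coating mass under these sampling and desorption conditions. That difference is well beyond the scatter, provided it holds across the three probes of each type, and it fits stronger binding at the added acid sites. It does not by itself establish twice the equilibrium capacity, greater selectivity, or the same advantage for other amines or humid samples.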